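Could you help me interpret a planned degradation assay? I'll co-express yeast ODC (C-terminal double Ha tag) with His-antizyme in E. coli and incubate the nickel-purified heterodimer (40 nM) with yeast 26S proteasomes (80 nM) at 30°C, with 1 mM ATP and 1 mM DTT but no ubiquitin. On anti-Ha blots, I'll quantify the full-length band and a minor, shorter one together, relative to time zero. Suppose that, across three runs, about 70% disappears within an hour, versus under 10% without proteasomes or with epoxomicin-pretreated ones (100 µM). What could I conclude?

Following a band on a blot works as a degradation assay when the substrate is reasonably uniform and losing the epitope means losing the protein. Both assumptions are worth checking for bacterially expressed ODC.

Your shorter band retains the C-terminal Ha tag, so it probably lacks part of the N-terminus. That is where yeast ODC carries the unstructured segment that engages the proteasome, so this form could be degraded slowly or not at all. However, its influence is limited by its abundance. If it were, for illustration, 10% of the starting signal and completely stable, a pooled loss of 70% would mean about 78% loss of full-length protein. If it vanished entirely, the figure would be about 67%. This could affect a fitted half-life or create a small plateau, but it cannot explain the gap between 70% and under 10%. Pooling also avoids counting conversion to the shorter form as degradation.

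The other possibility is that a contaminating protease clips off the tag. The stable signal without proteasomes argues against one carried over from E. coli, and protection by epoxomicin argues against one in the yeast preparation. Although 100 µM is a high dose, epoxomicin is very selective, and that dose helps inhibit the proteasome's less sensitive sites. Tag trimming by the proteasome itself is unlikely, since it is processive and should start at the opposite end of this substrate.

You could conclude that yeast 26S proteasomes degrade ODC supplied as an ODC–antizyme complex without ubiquitination, removing about 70% in an hour under these conditions. With E. coli-derived substrate and no added ubiquitin or conjugating enzymes, ubiquitin independence is well supported. Showing that antizyme or ATP is required would take separate comparisons with free ODC or ATP-depleted reactions.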